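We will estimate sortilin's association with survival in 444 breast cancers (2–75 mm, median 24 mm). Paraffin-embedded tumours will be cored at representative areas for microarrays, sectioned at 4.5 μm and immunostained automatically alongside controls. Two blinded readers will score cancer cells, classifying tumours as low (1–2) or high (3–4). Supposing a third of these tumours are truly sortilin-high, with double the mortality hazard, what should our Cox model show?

If I imagine this study missing a real doubling while the controls and reader agreement looked fine, I have to look upstream of staining, at the tissue that entered the array.

Coring is my first candidate, because both readers could agree perfectly on an unrepresentative sample. Suppose the cores identify 85% of truly high tumours and 90% of truly low ones. About 81% of the high group and 8% of the low group would then be truly high, giving a hazard ratio of roughly 1.81/1.08, or 1.7. Even with only 75% correct in each class, I get about 1.4. Erasing the association would require cores that say almost nothing about their tumours, which seems unlikely when representative areas are chosen and only cancer cells are scored.

Fixation is the other step that run controls cannot see. Formalin penetrates slowly, so a 75 mm tumour could fix poorly, stain weakly and put a patient with a poor prognosis in the low group. To cancel a doubling, though, this would have to affect many tumours. The median is only 24 mm, large specimens are normally sliced, and coring avoids poorly preserved areas. Adjusting for size would also absorb much of that bias.

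I therefore expect the Cox model to show higher mortality in sortilin-high tumours, with a hazard ratio near 2 but probably a little below, roughly 1.6–1.9. Precision depends on the number of deaths. With 150, for example, an estimate of 1.7 would have a 95% interval of roughly 1.2–2.4, so the association should be detectable.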